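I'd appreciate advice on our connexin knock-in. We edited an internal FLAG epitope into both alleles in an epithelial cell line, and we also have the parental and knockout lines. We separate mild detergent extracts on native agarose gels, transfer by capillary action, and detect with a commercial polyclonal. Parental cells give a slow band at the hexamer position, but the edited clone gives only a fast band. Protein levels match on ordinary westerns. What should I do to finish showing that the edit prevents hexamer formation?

Treat hexamer formation as an open question for now. Agarose blots share a weakness with Blue Native blots, in that the antibody must recognize protein that is still folded and assembled. Your polyclonal may depend on a few epitopes that the edit disturbs or that neighboring subunits cover. It could then stain the fast species well and miss hexamers, especially scarce ones. An ordinary western takes the complex apart and cannot test this.

Here is the order I would work in. The second and fourth steps matter most.

1. Show that the edited connexin reaches the membrane, using fractionation and protease accessibility with a protected protein as the integrity control. Make sure that your detergent extracts it.
2. Prepare two native blots from the same lysate. Use the polyclonal on one and anti-FLAG on the other. Run parental cells, knockout cells, and a functional connexin carrying FLAG at another site on both.
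3. Optimize each antibody's concentration on these native transfers and collect a range of exposures. You may need considerably more than for westerns.
4. Assay the channels regardless of the outcome, because FLAG can go undetected in a complex too. Compare dye transfer between cells in all three lines, with the knockout revealing coupling through other connexins. If possible, use dual patch clamp to look for the parental single-channel conductance.
5. Should the findings conflict, excise the hexamer region and examine it by denaturing western or mass spectrometry.

If either antibody reveals a specific hexamer band, the edit permits some assembly, though you cannot read its efficiency from the intensity. If neither does but coupling persists above the knockout level, suspect masked, scarce, or detergent-sensitive hexamers. You can claim impaired assembly or stability when both antibodies find only smaller forms and coupling falls accordingly.

How often native blots mislead in this way is not established, and neither is the cause. The gel-slice check, with parental material as a positive control, is a sensible way to examine your own case. Until then, write that hexamers were not detected with this antibody.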